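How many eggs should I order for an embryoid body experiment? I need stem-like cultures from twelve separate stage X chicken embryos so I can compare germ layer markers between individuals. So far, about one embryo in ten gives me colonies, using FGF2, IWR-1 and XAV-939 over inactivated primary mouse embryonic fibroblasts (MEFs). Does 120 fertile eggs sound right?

Change your feeders before ordering. Your estimate builds in the heavy differentiation that chicken cells undergo on MEFs in that medium. Use STO mouse fibroblasts, inactivated with 10 µg/mL mitomycin C for two hours and washed. Retain both inhibitors, with FGF2 near 4 ng/mL, and the large majority of embryos should produce colonies.

This has not been widely replicated, so measure your success fraction on a few eggs and divide twelve by it. At three quarters, you need sixteen embryos, plus spares. Make embryoid bodies promptly, because the cultures fade within several passages.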